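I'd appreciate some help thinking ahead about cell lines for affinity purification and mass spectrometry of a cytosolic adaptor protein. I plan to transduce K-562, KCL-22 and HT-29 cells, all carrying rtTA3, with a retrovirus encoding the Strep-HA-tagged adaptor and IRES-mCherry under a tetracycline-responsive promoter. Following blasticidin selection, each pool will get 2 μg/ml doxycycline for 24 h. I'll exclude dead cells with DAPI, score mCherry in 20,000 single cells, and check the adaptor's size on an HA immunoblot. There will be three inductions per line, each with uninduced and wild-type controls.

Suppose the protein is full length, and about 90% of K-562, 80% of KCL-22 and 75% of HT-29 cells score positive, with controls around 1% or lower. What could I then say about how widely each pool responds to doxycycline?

I'd start with what a positive cell represents. It is alive, carries the construct and has made enough mCherry from the inducible transcript to cross the gate within 24 h. Since flow cytometry scores cells individually, it directly addresses how widely a pool responds.

Could something other than induction make cells positive? Leaky expression and ordinary autofluorescence are covered by controls at 1% or lower. Doxycycline itself fluoresces weakly, but mainly under ultraviolet or violet excitation, far from that used for mCherry. It would have to shift most of the population across the red gate to explain these numbers, which I don't find plausible at 2 μg/ml.

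I also wonder how faithfully mCherry reports the response. Translation from an IRES is relatively weak and the fluorophore takes time to mature, so some low expressers may score negative. However, 24 h is ample for maturation, and missing dim cells would only make the percentages conservative. Conversely, some red cells might lack the adaptor, but both proteins come from one transcript and the blot shows full-length product, so I see no reason to expect that on a meaningful scale.

I'd therefore say that all three selected pools respond broadly to doxycycline: about 90% of live K-562, 80% of KCL-22 and 75% of HT-29 cells induce detectable reporter after 24 h at 2 μg/ml, with little background, and each pool makes full-length tagged adaptor. The remaining 10 to 25% are either unresponsive or below detection. The percentages don't rank the lines by adaptor per cell, but they do support taking all three pools forward to affinity purification.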